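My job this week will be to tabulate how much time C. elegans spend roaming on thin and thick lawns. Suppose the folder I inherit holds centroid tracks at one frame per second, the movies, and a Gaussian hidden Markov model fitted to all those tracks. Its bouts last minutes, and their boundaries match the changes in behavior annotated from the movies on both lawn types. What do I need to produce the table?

With worm centroids at this frame rate, I'd normally expect Gaussian emissions to give states lasting only seconds, and I'd reach for Student's t. But this fit already gives sustained bouts on the very tracks I'm analyzing, and its boundaries agree with the movies. That is what I would want from any replacement, so the Gaussians suffice. I'll keep the existing labels, divide each worm's roaming frames by its total tracked frames, and summarize those fractions for thin and thick lawns, with each worm counting as one observation.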